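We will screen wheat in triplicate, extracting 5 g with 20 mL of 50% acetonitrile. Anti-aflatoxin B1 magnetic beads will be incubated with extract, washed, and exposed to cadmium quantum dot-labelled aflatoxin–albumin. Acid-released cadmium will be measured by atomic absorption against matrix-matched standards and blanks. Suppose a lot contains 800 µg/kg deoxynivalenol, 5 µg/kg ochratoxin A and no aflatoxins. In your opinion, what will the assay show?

Your signal runs inversely to aflatoxin: toxin occupies the antibodies, less conjugate binds, and less cadmium is released. A wrong answer for this lot would therefore be a false positive, caused by something that lowers conjugate binding in the sample but is absent from your standards and blanks.

The other mycotoxins are the obvious candidates, since clean matrix controls would not reveal their effect. At full recovery, your extract would contain about 200 ng/mL deoxynivalenol and 1.25 ng/mL ochratoxin A. To mimic 1 µg/kg aflatoxin B1, deoxynivalenol would need roughly 0.1% cross-reactivity and ochratoxin roughly 20%. Deoxynivalenol is a trichothecene with a very different shape, and ochratoxin's isocoumarin linked to phenylalanine lacks aflatoxin's fused difuran system. Appreciable cross-reaction is expected with other aflatoxins, which are absent here. Even the lower figure is unlikely for so unrelated a structure, particularly as any weakly bound toxin must survive a wash before the conjugate arrives.

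The solvent could also reduce binding, because 50% acetonitrile is hard on antibodies. However, matrix-matched standards receive the same exposure, so you would see a weak or flattened curve instead of a convincing false positive. The usual dilution into buffer, applied equally to everything, deals with that. Wheat's own cadmium could vary between lots in a way the blanks miss, but it would have to be extracted and then stay on the beads through washing in amounts rivalling the quantum dots. That is unlikely, and it would raise the signal, so it could not make this lot look contaminated.

I expect the lot to read negative for aflatoxin B1, below your detection limit. All three replicates should give a high cadmium signal, indistinguishable from the aflatoxin-free matrix standard. That will be the correct result, and the deoxynivalenol and ochratoxin A will go undetected.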